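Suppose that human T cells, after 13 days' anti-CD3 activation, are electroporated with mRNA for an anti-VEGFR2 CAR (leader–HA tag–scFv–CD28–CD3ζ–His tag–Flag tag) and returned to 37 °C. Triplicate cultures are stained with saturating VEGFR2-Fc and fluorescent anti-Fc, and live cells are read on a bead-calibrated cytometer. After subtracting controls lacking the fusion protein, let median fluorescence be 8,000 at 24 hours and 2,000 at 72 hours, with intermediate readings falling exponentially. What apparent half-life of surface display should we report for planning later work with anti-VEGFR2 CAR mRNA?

The corrected signal falls from 8,000 to 2,000 in 48 hours, which is two halvings, and your intermediate readings support a single exponential. Saturating ligand, live-cell gating and bead calibration make that a reasonable measure of binding-competent surface CAR per cell.

Continued translation can slow the decline, while cell division can speed it through dilution. Either could matter if you wanted the lifetime of an individual receptor, but both properly belong in an apparent half-life of display.

Your subtraction also wouldn't remove CAR-independent binding of VEGFR2-Fc. However, a constant background would need to be about 500 units, a quarter of the final signal, just to lower the estimate to roughly 21 hours. T cells generally bind little Fc, and a substantial background would tend to flatten the curve, so this is unlikely to matter.

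I would report an apparent surface half-life of about 24 hours, measured 24–72 hours after electroporation, for this tagged construct in day-13 activated T cells. The decay constant is about 0.029 per hour. For planning under the same conditions, expect half the 24-hour display at 48 hours and a quarter at 72 hours, and remeasure if you change the construct or mRNA design.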